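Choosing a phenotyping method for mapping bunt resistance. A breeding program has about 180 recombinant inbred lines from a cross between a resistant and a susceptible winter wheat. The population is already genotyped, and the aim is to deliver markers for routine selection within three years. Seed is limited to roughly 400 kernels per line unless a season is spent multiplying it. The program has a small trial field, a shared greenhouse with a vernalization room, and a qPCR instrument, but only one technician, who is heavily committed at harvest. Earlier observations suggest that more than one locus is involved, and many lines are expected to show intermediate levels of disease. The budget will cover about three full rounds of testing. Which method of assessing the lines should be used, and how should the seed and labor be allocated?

Use an inoculated, autumn-sown field nursery and map the percentage of bunted heads as a quantitative trait. Separating intermediate lines takes many plants, which rows provide cheaply, and the markers must predict field performance. Long cold vernalization followed by greenhouse growth can mask a locus that is useful outdoors, even when the parents behave normally and the lines rank much the same.

In each of the first two years, sow two randomized replicates of 60 kernels per line, repeating the parents and a susceptible check throughout. Dust the seed with one local spore source at about 5 to 10 g per kg, and sow late, into soil at 5 to 10 °C. This uses 240 kernels, leaving 120 for a third round and 40 as clean stock, so no multiplication season is needed.

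Count about 100 heads per row where available. Score at dough stage, before the harvest rush, or cut labeled bundles to count in winter. Aim for over 50% bunt in the susceptible check.

Map after the first season, combine years after the second, and spend the third round validating markers in related breeding material and retesting informative recombinants in the field. The qPCR instrument is best used for those marker assays, because fungal DNA in seedlings doesn't reliably predict bunted heads.

Keep the greenhouse as the fallback if a nursery fails or local autumns are too warm. It gives dependable infection and identifies strong resistance, but takes more labor per plant. Analyze any indoor scores separately, and don't discard a field locus because it fails to show indoors.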